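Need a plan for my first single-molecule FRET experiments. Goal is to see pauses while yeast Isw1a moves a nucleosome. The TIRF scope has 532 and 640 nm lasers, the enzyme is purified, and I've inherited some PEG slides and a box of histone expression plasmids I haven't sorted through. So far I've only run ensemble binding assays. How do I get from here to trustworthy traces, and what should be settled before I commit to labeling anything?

Settle dye geometry and histone species first. I'd put Cy3 on H2A and Cy5 on the short DNA end of an end-positioned 601 nucleosome, with biotin on an 80 bp linker, so centering lowers FRET.

1. Sequence the plasmids. You want a single H2A cysteine near position 120, and no others (vertebrate H3 needs C110A). Prefer yeast histones, since frog ones slow yeast INO80 and might alter Isw1a's pauses.
2. Confirm sliding by native gel, comparing rates against all-yeast nucleosomes before adopting any frog histone. Repeat after labeling, in imaging buffer.
3. Test the slides for streptavidin-dependent attachment, replacing sticky ones.
4. Mix labeled and unlabeled H2A, then select single-donor, high-FRET molecules.
5. Image at 5 to 10 Hz with Trolox and oxygen scavenger, starting around 10 nM enzyme and 2 to 20 µM ATP.

Trust pauses that lengthen at lower ATP, with stable no-ATP controls and 640 nm checks excluding acceptor bleaching.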